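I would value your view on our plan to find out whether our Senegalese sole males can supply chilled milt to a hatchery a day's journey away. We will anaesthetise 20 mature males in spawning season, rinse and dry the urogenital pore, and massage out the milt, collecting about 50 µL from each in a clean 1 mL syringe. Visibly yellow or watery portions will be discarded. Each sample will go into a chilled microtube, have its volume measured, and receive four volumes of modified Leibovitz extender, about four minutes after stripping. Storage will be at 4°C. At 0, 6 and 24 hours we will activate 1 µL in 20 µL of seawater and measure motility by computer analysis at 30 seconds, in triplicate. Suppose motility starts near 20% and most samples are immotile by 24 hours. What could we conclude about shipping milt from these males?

A starting motility of 20% means that most of the sperm are already failing before storage begins, so I would look hardest at that first reading. The activation step is unlikely to explain it. One part in twenty-one leaves the mixture close to full-strength seawater, and although reading at 30 seconds may miss the peak, it does so equally at every time point. Triplicates and twenty males also make a few bad slides or poor individuals a small concern. Oxygen shortage and bacterial growth could matter by 24 hours, but neither accounts for a poor start.

What is in the syringe besides milt? In sole, urine and sperm leave through the same pore, and the massage that expresses one also presses on the bladder. Drying the pore removes seawater, but does nothing about urine arriving from inside. Discarding yellow or watery portions catches only gross contamination, because urine can be nearly colourless, and just 10 µL would be a fifth of your sample.

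That mixture then waits about four minutes, through transfer and measurement, before it meets any extender. Urine changes the pH and ionic conditions that keep sperm quiescent, and can damage them or trigger premature activation. For cells that swim for only a minute or two, four minutes is long, and later dilution may not reverse the harm. You would then see low initial motility and poor survival even from good males. Sole can also produce poor milt in their own right, and your design gives the same result in either case.

You could therefore conclude that milt collected this way does not keep for a day, but not that these males cannot supply the hatchery. I am confident of that limit, though unsure how much better they can do. Before ruling out shipping, collect one portion from each male directly into a syringe preloaded with chilled extender, finding its volume by weight. Compare it over 24 hours with a portion handled as planned, alternating which you take first.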